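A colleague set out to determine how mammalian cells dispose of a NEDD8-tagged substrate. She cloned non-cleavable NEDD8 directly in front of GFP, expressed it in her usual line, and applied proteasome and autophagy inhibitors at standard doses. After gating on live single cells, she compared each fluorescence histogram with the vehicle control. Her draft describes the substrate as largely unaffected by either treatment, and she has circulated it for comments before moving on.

The conclusion does not yet follow, because this construct could give the same histograms even if both drugs stabilized it. NEDD8 placed flush against the N-terminus of GFP leaves the protein close to dark in mammalian cells. Most of what accumulates is then invisible to the cytometer, however carefully the cells are gated.

She should remake the reporter with eight residues between the domains, a change that can recover fluorescence while leaving the protein short-lived. Because that remedy is established only for EGFP in one mouse line, she should verify it in her own cells. Two to three hours in 10 µM MLN7243, a ubiquitin E1 inhibitor, will drive accumulation. From matched samples, she should divide the treatment-induced gain in mean fluorescence by the gain in band intensity, keeping the blot in its linear range. A value severalfold below that of a known fluorescent, destabilized GFP on the same blot calls for another spacer.

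Once a cycloheximide chase confirms rapid loss, she can repeat the treatments and blot any apparent negatives, especially for autophagy. Meanwhile, her existing construct can answer the question by blotting.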